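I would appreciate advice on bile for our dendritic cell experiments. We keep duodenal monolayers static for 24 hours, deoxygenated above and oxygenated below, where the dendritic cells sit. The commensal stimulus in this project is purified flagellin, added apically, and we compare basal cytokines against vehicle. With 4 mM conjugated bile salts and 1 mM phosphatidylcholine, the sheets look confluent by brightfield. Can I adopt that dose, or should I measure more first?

Accepting the dose on appearance could leave you measuring cytokines beneath dead epithelium. A dead monolayer can still look confluent, and bile that is tolerated in air can be lethal under apical hypoxia.

There is a setting in which insisting on healthy bile-only wells is a mistake. When live commensals share the hypoxic chamber, they and the bile can offset each other's damage, so only the combination should decide the dose. Your stimulus is a purified protein, and no bacteria will be growing in any well. Your vehicle arm also needs an intact barrier. A conventional tolerance test is therefore right.

1. Prepare replicate wells at 0, 1, 2 and 4 mM bile salts, holding the ratio to phosphatidylcholine at 4:1. Use your normal dendritic cells, oxygen conditions and 24-hour exposure.
2. Include 0 and 4 mM wells in air. These show whether hypoxia contributes to any injury, but they cannot qualify a dose for hypoxic use.
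3. Measure Lucifer Yellow leakage, then stain for live and dead cells. To obtain permeability, multiply basal volume by basal dye concentration and divide by the product of membrane area, assay time and apical dye concentration.
4. Set limits for both readouts from the variation among bile-free hypoxic wells. Discard any dose that exceeds either limit.
5. Take the remaining dose closest to the fasted level of about 4 mM. Going lower is reasonable if necessary, as you have no overgrowth to hold back.
6. Confirm that dose with your working flagellin concentration, alongside flagellin-only and bile-only wells. Read basal cytokines too, so that you know whether bile shifts the baseline.

Repeat the check for each donor. If you later introduce living bacteria, choose the dose afresh with them present.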